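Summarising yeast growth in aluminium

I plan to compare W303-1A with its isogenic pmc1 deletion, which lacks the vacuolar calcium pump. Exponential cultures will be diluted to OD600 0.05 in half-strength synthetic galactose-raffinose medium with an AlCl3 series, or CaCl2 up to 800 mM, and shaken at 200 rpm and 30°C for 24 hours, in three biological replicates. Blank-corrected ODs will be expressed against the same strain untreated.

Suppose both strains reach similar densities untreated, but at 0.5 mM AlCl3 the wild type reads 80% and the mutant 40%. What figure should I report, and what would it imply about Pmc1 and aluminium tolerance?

The obvious reading is that losing Pmc1 makes yeast more sensitive to aluminium. At 0.5 mM AlCl3, report 80% of untreated growth for the wild type and 40% for the mutant, each with its spread across the three replicates. The mutant's relative growth is thus half the wild type's. A fold change in tolerated dose would come from IC50s fitted to the full series.

Could the mutant simply be a sickly strain that suffers under any stress? That would require a broad defect, and there is little reason to expect one. It matches its isogenic parent's density untreated, and each strain is normalised to its own control. Cells lacking Pmc1 are ordinarily healthy, with Vcx1 and Pmr1 still handling normal calcium loads. Poor growth in your high-CaCl2 cultures would be the expected result of losing this pump. Nor does a role in aluminium tolerance require that Pmc1 protect against aluminium alone.

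The straightforward reading holds: deletion halves relative growth at 0.5 mM AlCl3, implying that Pmc1 contributes to aluminium tolerance in this medium.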